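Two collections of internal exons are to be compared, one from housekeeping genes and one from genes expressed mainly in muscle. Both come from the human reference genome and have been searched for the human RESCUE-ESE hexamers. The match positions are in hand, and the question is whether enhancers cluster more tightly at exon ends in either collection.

Each match comes from a six-base window, and a stretch of L bases offers L − 5 such windows. If a fraction p of windows match, W windows yield pW matches on average. The natural estimate is therefore p = matches / windows.

Gene classes can differ in their overall match rate, so clustering is expressed as E = p(flank) / p(core), calculated separately for each end. The contrast of interest is E(housekeeping) / E(muscle).

This contrast would mislead if its two halves came from different prediction lists, one of which favoured amino acids avoided near boundaries. That can happen when zebrafish and a mammal are each scanned with their own hexamers. Here both halves use one species and one list, which is already known to agree with human boundary trends. The existing matches can be used directly.

Pool matches and windows within nonoverlapping flanks and cores, calculate the contrast, and bootstrap genes for an interval. An interval excluding one supports a difference in the clustering of predicted enhancers.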